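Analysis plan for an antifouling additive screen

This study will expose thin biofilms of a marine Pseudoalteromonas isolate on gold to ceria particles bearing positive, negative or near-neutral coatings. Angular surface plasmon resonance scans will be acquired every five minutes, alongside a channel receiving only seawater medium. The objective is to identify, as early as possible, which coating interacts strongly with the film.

The early endpoint will be minimum reflectivity, fitted without depth rescaling, minus its injection value and the control's change. Angle will be judged over 24–48 hours, because in thin Staphylococcus aureus films it initially falls for about eight hours with ceria-silica of any charge, whereas reflectivity rises only with cationic particles. Since our organism and particles differ, we will check the readout against hydrated, brightness-calibrated imaging at 3–4 hours. Coatings giving a sustained reflectivity rise will advance provisionally, and none will be rejected for an early fall in angle.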